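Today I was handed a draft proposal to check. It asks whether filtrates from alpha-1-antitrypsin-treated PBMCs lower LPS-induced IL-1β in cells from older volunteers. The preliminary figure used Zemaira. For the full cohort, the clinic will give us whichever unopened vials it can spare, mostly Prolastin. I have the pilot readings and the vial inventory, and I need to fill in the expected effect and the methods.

The draft treats every vial as the same reagent, so I need to ask what varies between them. The important variable is Cys232, whose free thiol tracks filtrate activity. Zemaira goes through a reducing step and has a lot, while Prolastin has little. If most volunteers' cells get Prolastin, I should expect almost no suppression, and we might wrongly blame age. I can't justify those vials from the ATP literature either, because oxidized protein is favored there.

My first methods paragraph will therefore require a fluorimetric thiol measurement on every lot after buffer exchange. At 4 mg/ml, I divide blank-corrected micromolar thiol by 77 to get thiols per molecule. I'll budget for enough of one thiol-rich lot to cover everyone, with Prolastin as a within-donor comparator.

The expected effect stays blank until I pilot that lot, using 30 minutes of serum-free conditioning, 3 kDa filtration, and six hours with 1 µg/ml LPS before measuring secreted IL-1β.

I should also word the rationale cautiously. Few donors support this link, the mediator is unknown, and none of it says which product serves patients better.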